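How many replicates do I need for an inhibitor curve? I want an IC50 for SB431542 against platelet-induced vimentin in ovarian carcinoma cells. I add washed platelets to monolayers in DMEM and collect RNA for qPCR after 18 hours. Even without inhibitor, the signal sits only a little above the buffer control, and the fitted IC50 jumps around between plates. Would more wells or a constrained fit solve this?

Ordinary medium contains enough calcium to dampen platelet-driven vimentin induction, probably because platelets fire before contacting the monolayer. Your uninhibited signal may therefore be needlessly small. Neither replication nor curve constraints will enlarge it, so work on that first.

Run a plate without inhibitor, crossing EGTA (0, 1, 1.5, 2, 2.5 and 3.5 mM) with buffer, platelets (2 × 10⁷/mL) and TGF-β (20 ng/mL). Put the EGTA into fresh medium right before the stimulus, and wash the platelets away at your 18-hour harvest. You want the largest platelet signal that comes with no detachment and no shift in either control.

DMEM has about 1.8 mM calcium, making 2 mM a sensible first guess. Don't add extra for safety, because above 3 mM you may have almost nothing left to inhibit. The trick is not widely tested, so use it only if it beats your no-EGTA wells.

Then hold that dose constant across the inhibitor curve, giving SB431542 30 minutes before EGTA and platelets. Estimate replicate needs from those data, and report the EGTA concentration alongside your IC50.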